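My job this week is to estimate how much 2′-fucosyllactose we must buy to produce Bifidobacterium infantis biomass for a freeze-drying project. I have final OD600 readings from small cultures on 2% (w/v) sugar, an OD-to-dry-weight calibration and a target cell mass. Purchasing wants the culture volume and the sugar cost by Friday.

Both numbers depend on biomass per liter, which I know at just one concentration. I cannot assume that 20 g/L gives the most cells. Yield sometimes falls at that level to little over half its peak, so we could be buying extra sugar to get a smaller harvest. That behavior is not established across strains or media, and I need to check ours.

Today I will set up 2, 4, 6, 8, 10, 15 and 20 g/L with identical inoculum and medium strength, including a known utilizer and lactose and sugar-free controls. Three biological replicates will run for about 72 hours so that an early plateau does not fool me. The plot of blank-corrected final OD will also show where sugar becomes too scarce.

I will express the loss under our current recipe as 1 − (OD at 20 g/L / peak OD). Then volume is target mass divided by dry biomass per liter at the peak, and sugar required is volume times that concentration. Friday's estimate stays provisional until an independent run confirms the peak.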